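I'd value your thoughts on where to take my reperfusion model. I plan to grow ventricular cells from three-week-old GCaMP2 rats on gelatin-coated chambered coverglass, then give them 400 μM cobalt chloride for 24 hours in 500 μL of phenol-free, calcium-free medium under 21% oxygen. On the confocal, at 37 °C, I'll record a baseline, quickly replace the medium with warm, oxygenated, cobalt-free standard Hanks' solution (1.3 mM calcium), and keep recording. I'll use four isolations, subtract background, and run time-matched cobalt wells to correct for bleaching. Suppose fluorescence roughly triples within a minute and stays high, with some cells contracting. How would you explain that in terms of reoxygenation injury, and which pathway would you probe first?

Reoxygenation models rely on cells having been deprived of oxygen. Cobalt stabilises HIF and mimics part of hypoxic signalling, but these cells remain under 21% oxygen, so the exchange supplies little new oxygen.

Medium replacement also assumes that cells tolerate the difference between solutions. Cardiac myocytes are particularly intolerant of calcium restoration after deprivation. Calcium-free incubation promotes sodium loading and membrane fragility, so restoring 1.3 mM calcium can drive massive entry, partly through reverse sodium–calcium exchange. Removing cobalt simultaneously unblocks calcium entry routes. Together these could readily triple fluorescence and cause contraction. Shear is a weaker explanation, since it usually gives a passing response. The time-matched wells correct bleaching but reproduce none of these changes.

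The likeliest explanation is calcium readdition, resembling the calcium paradox, and the result cannot be attributed to reoxygenation injury. Before probing a pathway, the same switch should be applied to calcium-deprived cells without cobalt, where a large rise is also expected. Cobalt-treated cells should also be switched into calcium-free Hanks', where little sustained rise is expected. A reperfusion model needs real hypoxia or simulated ischaemia with calcium held constant. If overload persists there, sodium–hydrogen exchange coupled to reverse sodium–calcium exchange is the first pathway to test.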